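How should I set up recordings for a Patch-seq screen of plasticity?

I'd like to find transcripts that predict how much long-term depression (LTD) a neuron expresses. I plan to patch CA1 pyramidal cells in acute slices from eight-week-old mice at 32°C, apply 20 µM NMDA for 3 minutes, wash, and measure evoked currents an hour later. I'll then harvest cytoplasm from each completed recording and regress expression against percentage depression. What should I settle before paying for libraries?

The words "each completed recording" stand out, because they make recovery from NMDA a condition of being sequenced. People who work with these slices know that even your mild pulse leaves some neurons irreversibly depolarized. Your libraries could therefore overrepresent resistant cells, and no regression can restore the missing ones. Settle the induction first.

1. Use artificial cerebrospinal fluid with 1.3 mM MgCl₂ and 1 mM sodium ascorbate at every stage. In everyday use, these keep cells healthier.

2. Record a stable baseline, then give your 3-minute pulse.

3. Go directly from NMDA into 100 µM APV for 5 minutes, then back to the normal solution. This is the key change, so have that line primed. APV blocks LTD if it is present throughout induction, but given afterward it doesn't.

4. Allow time for recovery. A typical cell depolarizes strongly, fires for a few minutes and repolarizes. Expect currents roughly 30% below baseline at an hour.

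5. Interleave controls that get APV alone, and harvest them at the same time point. They show how much the currents drift without NMDA and provide a reference for expression.

6. Log every neuron that starts treatment, including those that never yield a library, and report the losses by group. There has been no side-by-side test of this recipe against plain washout for survival or LTD magnitude, so you need your own tally.

7. If cells continue to fail, use a weaker or shorter pulse and confirm that it still produces LTD.

It is tempting to assume that the failures come from receptors staying active after the pulse, but that is only a guess. The pulse could equally be overloading cells already stressed by cutting or patching, so look after slice quality too.

Once recovery and depression are both dependable, fix the protocol and start collecting for sequencing.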